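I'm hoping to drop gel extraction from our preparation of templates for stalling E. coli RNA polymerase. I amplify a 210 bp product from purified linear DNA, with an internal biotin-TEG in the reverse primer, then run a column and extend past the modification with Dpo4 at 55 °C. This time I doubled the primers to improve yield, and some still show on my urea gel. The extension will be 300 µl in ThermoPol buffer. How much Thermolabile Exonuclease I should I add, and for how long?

Use 1.5 µl for 300 µl, but clean up the reaction first. Your spare primers can stick to one another at the digestion temperature, where Dpo4 can still copy them into dimers. The nuclease may not reach them in time, and it cannot degrade the resulting duplexes.

Load the reaction onto a column the moment extension ends, so that both polymerase and dNTPs are washed away. Brief heating won't reliably kill Dpo4. Bring the eluate back to 300 µl in 1X ThermoPol, add the exonuclease, and allow 4 minutes at 37 °C. Leave it on ice until your block is at 80 °C, and inactivate for 1 minute. Run a final column with two washes, collecting in 10 mM Tris-HCl, pH 8.0.

No safe primer concentration has been established, so check aliquots taken on either side of digestion on native and urea gels. If a new band lies between primers and template, gel-purify that batch. In future, omit the added column only when SYBR Gold staining shows that PCR has used up the primers.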